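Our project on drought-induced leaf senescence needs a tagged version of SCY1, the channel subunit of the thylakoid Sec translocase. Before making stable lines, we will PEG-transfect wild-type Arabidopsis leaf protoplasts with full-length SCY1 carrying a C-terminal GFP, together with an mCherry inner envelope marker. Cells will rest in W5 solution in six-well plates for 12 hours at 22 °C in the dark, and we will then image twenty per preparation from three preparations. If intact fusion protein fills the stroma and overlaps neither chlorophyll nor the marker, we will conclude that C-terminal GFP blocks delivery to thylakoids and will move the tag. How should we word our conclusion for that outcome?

A stromal pool means that delivery to thylakoids is slower than import, so the question is what limits delivery. Import itself would evidently have worked, and your stipulation of intact fusion removes free GFP as an explanation. The marker addresses arrest at the envelope. Chlorophyll fluorescence comes mainly from grana whereas Sec favours unstacked membranes, but these lie within a few hundred nanometres of each other, so correct insertion should not look like uniformly filled stroma.

Supply could easily outrun capacity. SCY1 is a low-abundance protein, and mature chloroplasts need only replace it slowly. A transfected protoplast receives many plasmid copies and may make several times its normal complement overnight. The targeting factors and insertion sites could then saturate whatever the tag does. Twelve hours is ample for an insertion event taking minutes, but it will not clear a backlog that is continually replenished.

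Darkness could widen that imbalance. Envelope import can continue on ATP supplied by respiration, whereas the thylakoid proton gradient, which assists insertion of several membrane proteins, largely subsides. I cannot say how strongly SCY1 depends on it, but cells kept dark in sugar-poor W5 are an unfavourable test of thylakoid assembly.

Tag interference remains plausible, although the C terminus should face the stroma, so GFP need not cross the thylakoid membrane. Sixty cells from three preparations would establish reproducibility, yet all share the same tag, expression system and darkness. Nothing in the comparison isolates the tag.

Write: "Transiently expressed SCY1-GFP accumulated in the stroma of dark-incubated protoplasts, without detectable thylakoid enrichment." I am confident this would not establish a tag effect, although darkness and overload remain unproven risks. Rest the cells in dim light, and include SCY1 tagged just after the transit peptide cleavage site, compared at matched low expression. Move the tag only if that version reaches thylakoids while the C-terminal fusion does not.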